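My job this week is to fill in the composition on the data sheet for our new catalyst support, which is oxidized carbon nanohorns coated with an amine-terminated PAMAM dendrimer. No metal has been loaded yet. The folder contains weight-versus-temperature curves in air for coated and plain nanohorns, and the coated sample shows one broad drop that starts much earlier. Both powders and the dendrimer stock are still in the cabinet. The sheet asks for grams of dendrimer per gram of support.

That broad drop might include burning nanohorns. Polyamines seem to make oxidized nanotubes burn early, which can double or triple the apparent coating despite blank subtraction. Nanohorns could behave similarly, though that is unproven. I'll use elemental nitrogen instead, measured on washed, dried support, plain nanohorns and dried dendrimer. The entry I need is (N_support − N_plain)/(N_dendrimer − N_plain), with every N in mass percent. If the drop far exceeds this fraction plus the plain carbon's contribution, the carbon is probably burning too.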